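Fly larvae carrying certain injected Wnt genes die even without Gal4, the activator meant to turn those genes on. The vector's promoter probably allows a little expression anyway, and a little of such a powerful developmental signal is enough.

In yeast, induced destruction of securin can bring chromosome separation forward, although deleting its gene causes a delay. The surviving protein probably still activates the separating enzyme but cannot restrain it. Both surprises come from equating "very little" with "none".

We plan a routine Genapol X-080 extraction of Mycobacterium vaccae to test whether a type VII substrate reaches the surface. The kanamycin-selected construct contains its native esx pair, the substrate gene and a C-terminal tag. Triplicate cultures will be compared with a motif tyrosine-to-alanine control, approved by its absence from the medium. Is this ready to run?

The control is impaired in one assay and trusted as zero in another. Any remaining function may be ample for the second assay.

- **The assumed zero** is the undriven gene, the depleted securin or the mutated motif.
- **The revealing response** is larval death, early separation or the extract band.
- **The mistake** is to blame injection, misread enzyme activity or dismiss extractable protein as background.

Here we would suspect a high baseline, with no reason to expect the reversal seen in yeast.

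The plan needs another control. For one M. marinum-expressed substrate, motif mutation stops release but spares extractability, by an unknown mechanism, while deleting the esx pair stops both. Whether M. vaccae behaves alike needs checking. Remove the pair from the construct without disturbing the promoter, ribosome-binding site or tagged substrate. Compare cells, medium, extract and pellet across all three strains, and approve only a control that makes substrate but yields none in medium or extract.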